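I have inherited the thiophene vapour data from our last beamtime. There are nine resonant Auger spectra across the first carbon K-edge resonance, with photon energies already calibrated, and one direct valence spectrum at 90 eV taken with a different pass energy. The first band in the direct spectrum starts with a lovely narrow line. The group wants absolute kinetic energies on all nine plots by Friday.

Most people would pin the first visible peak in each plot to the adiabatic ionisation energy. But would that peak be the origin? Nuclei move during the core-hole lifetime, and exciting equivalent carbons can break symmetry and bring in new modes. If the origin fades and I pick its neighbour, my binding energies come out low by a vibrational spacing, perhaps a tenth of an eV or more. Lining up onsets or fitting the direct spacings won't rescue me, since the onset and progressions change too.

What I need is the band that best keeps its shape. I'll calibrate the 90 eV spectrum on its origin, match resolutions, and lay its isolated bands over the corresponding one-hole bands in all nine spectra, scaling and sliding freely. The least altered band with a clear peak wins, however broad. Its peak's direct binding energy is BE_ref, its measured resonant position is KE_ref, and each axis gets Δ = (hν − BE_ref) − KE_ref added.

Then I'll plot Δ against hν. If it mimics the absorption curve, I should reconsider my choice.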